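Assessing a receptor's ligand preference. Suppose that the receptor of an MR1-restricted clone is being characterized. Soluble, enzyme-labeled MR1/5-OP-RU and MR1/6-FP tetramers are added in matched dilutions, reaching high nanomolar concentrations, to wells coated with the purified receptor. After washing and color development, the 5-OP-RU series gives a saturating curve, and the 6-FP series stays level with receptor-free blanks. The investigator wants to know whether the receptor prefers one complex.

Most investigators would subtract the blanks, fit the rising curve and accept 6-FP as the negative control. That is the correct treatment here.

High concentrations of soluble MR1/6-FP become a concern when they are supplied to dendritic cells and T cell activation is measured. Under those conditions, a preparation that is inert when plate-bound can produce a late rise in the control curve. Evidence for this is limited to one clone, but it justifies checking every dose with the presenting cells included. The wells in this example contain purified proteins. Nothing in them can internalize tetramer, load its cargo onto cellular MR1 or mount an innate response.

Proceed by fitting signal = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h is the slope, to the corrected 5-OP-RU readings. Report the midpoint as an apparent binding value, since tetramers bind multivalently, and state that 6-FP binding was undetectable over the range examined. The data support a preference for MR1/5-OP-RU.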